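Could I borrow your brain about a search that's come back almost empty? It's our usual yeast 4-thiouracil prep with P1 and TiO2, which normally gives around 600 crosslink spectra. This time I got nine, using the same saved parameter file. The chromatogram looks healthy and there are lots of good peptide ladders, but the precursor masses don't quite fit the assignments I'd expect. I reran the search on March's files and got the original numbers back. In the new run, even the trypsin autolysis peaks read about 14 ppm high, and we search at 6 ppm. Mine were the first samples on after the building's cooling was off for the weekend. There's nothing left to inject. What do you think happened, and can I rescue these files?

The instrument's mass calibration almost certainly shifted during the cooling outage, and your files should be recoverable. A 14 ppm error puts nearly every correct precursor outside your 6 ppm window. The trypsin peaks show that the shift has nothing to do with crosslink chemistry, and the March rerun clears your search setup.

For a quick confirmation, search one file at 25 ppm. The crosslinks should return, clustered near +14 ppm. If the fragments were measured at high resolution, they probably shifted too, so open that tolerance to about 40 ppm for this test.

For the final analysis, I would recalibrate copies of the files:

- Run an ordinary peptide search at those wide tolerances, allowing phosphorylation, since the phosphopeptides that TiO2 brings along make useful calibrants.
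- Plot the ppm error against retention time and m/z for each file. The instrument may still have been settling, so don't assume one offset fits every run.
- Correct the masses with mzRefiner in msconvert, using those identifications and including any high-resolution fragments. If the error is flat at +14 ppm, dividing the observed m/z values by 1.000014 does the same job.
- Check that the trypsin peaks now sit within 2 to 3 ppm, then rerun your saved 6 ppm search.

If there are too few calibrants, keep the wide search and filter to about 5 ppm either side of the observed error, treating targets and decoys alike before calculating the FDR. Either way, don't trust the original nine unless they survive correction, as they may be chance matches.

I'd expect something near your usual yield, because 14 ppm is only 0.011 at m/z 800, far too little to affect precursor isolation. Tell whoever runs the instrument today, so they can recalibrate once the temperature is stable and warn the people whose samples followed yours.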